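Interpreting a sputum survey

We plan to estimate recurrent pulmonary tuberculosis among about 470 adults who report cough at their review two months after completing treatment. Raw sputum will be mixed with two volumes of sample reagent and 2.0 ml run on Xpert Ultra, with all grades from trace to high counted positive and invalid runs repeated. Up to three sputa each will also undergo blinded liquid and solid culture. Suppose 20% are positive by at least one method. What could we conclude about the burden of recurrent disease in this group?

A 20% yield represents about 94 people, but its meaning depends on which test made them positive. Culture requires living bacilli. Ultra detects DNA from living and dead organisms alike, and that DNA can remain in sputum for months or years after cure.

For leftover DNA to distort the estimate, it would have to be common relative to true recurrence. Here that is likely, because every participant finished treatment only two months ago. Their cough does not settle the matter, since residual cavities and damaged airways also cause it. As a rough illustration, if 5% had recurrent disease and Ultra detected old DNA in 15% of the remainder, about 19% would test positive, nearly four times the true figure.

Trace results are especially suspect, because they reflect tiny amounts of the multicopy targets. Discarding them would only partly help, however, as residual DNA can also give higher grades. Repeating invalid runs does nothing about this, and the cultures cannot correct it under a rule that counts either test as sufficient.

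The cultures do provide a better estimate when analysed separately. Up to three specimens on liquid and solid media should detect most active pulmonary disease. Report the proportion with culture-confirmed M. tuberculosis and its confidence interval, and list Ultra-positive, culture-negative participants separately by grade. Those people need clinical review, comparison with earlier imaging and repeat culture, since a few may have early disease, but the Ultra result alone does not justify retreatment.

You could not conclude that 20% have recurrent tuberculosis. That figure probably overstates the burden substantially, and the culture-confirmed proportion is the defensible estimate among these patients with cough.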